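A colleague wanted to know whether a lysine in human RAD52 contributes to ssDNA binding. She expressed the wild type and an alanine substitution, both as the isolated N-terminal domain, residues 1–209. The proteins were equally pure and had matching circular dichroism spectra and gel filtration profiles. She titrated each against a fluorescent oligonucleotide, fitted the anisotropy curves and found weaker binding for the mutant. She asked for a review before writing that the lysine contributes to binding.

Her comparison is appropriate. RAD52 comparisons can mislead when preparations contain different proportions of open and closed rings, since closed rings can bind ssDNA more weakly while looking identical in routine quality checks. That concern applies to full-length protein and variants retaining much of the C-terminal half. Even there, labs disagree about whether both forms appear, so such preparations need checking by cation exchange and electron microscopy.

Both of her constructs, however, are the isolated N-terminal domain, which gives only closed rings. She is already comparing the same form and has no open population to separate.

She should finish the analysis in the usual way. That means expressing both protein concentrations in the same units, confirming that the curves approach saturation and reporting the ratio of dissociation constants with its uncertainty from independent titrations. If the probe concentration is not well below Kd, the fit should account for depletion. Provided the difference exceeds the uncertainty, she can write that the lysine contributes to ssDNA binding by this domain.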